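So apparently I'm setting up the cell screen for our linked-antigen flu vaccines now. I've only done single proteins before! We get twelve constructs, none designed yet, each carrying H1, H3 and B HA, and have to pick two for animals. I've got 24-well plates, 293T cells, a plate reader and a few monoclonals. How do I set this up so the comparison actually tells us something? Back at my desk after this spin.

Make the constructs secreted, measure each HA by ELISA, and rank them by their weakest antigen relative to its single-HA control. It's essentially three of your single-protein assays.

1. Put B directly after the signal peptide in most designs, since an upstream antigen can weaken the antibody response to B. Make eight as B-H3-H1 and B-H1-H3 with four linkers: short, medium and long flexible, plus one rigid. Use the other four orders, with the long linker, to check the position effect. Keep the signal peptide, foldons between HAs, tag and UTRs constant so differences are interpretable.
2. Validate your monoclonals on the single HAs first. You need a specific antibody for each, ideally conformation-sensitive, so signal reflects folding.
3. Seed about 150,000 cells per well and transfect the next day, using 500 ng if these are mRNAs. Include mock, each single HA and the three mixed.
4. Run duplicate wells on three separate days, shuffling positions and putting the mixture on every plate as your reference.
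5. Collect medium at 48 hours and run threefold dilutions in a tag-capture ELISA. Compare within the linear range, and never compare raw absorbance between antibodies.
6. Western blot the best four to confirm full-length protein, since fragments can also give signal.

Take the two intact constructs with the best weakest antigen, including at least one with B first, and favoring the two B-first orders if scores are close. Include the mixture in the mouse study and measure HAI against all three strains, because expression only roughly predicts immunogenicity.

If the vaccines must be membrane-anchored, use a cell ELISA instead, on poly-D-lysine because 293T cells wash off easily.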